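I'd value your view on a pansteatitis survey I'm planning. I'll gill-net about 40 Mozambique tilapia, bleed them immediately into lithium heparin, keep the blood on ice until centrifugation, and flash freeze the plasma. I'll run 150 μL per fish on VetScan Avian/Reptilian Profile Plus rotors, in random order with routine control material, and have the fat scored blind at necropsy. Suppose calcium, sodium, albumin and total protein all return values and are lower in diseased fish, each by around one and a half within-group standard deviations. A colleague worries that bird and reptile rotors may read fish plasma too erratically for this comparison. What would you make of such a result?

Those rotors were designed for bird and reptile plasma, and they rely on analytes falling within range, tolerable optical interference and proteins reacting predictably with the reagents. Tilapia plasma meets most of those needs. Calcium and sodium are the same ions in a broadly similar matrix, the biuret reaction reads peptide bonds, and your samples all returned values. Albumin is the exception, because bromocresol green binds differently across species and also responds to other proteins. That limits its absolute accuracy, but still permits comparison within one species.

Your colleague's erratic readings would widen the spread within each group and hide differences. That noise is already included in your standard deviations, and with roughly 20 fish per group, a gap of 1.5 is nearly five standard errors. To manufacture it, the error would have to track disease. Lipaemia or haemolysis could do so, but the analyser checks both and suppresses badly affected results. Shifting four different chemistries downward without triggering that is unlikely, and you can compare the printed indices between groups.

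I would therefore read this as a real association between pansteatitis and lower plasma calcium, sodium and protein, consistent with poor feeding and impaired ion regulation. The four findings are not independent, since albumin contributes to total protein and binds calcium. Record sex and gonad state at necropsy, because yolk production raises calcium and protein and would affect the biological interpretation if the groups were unbalanced. The rotors are adequate for this comparison, with albumin reported as a method-specific value.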